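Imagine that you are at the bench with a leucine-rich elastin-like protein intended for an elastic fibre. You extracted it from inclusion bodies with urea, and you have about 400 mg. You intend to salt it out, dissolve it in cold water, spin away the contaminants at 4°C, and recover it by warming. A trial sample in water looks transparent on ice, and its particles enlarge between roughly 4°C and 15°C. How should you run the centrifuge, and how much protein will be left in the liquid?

Start with a two-minute cold spin, and lengthen it only if the contaminants demand it. You might predict that so hydrophobic a protein will all pellet, or that a transparent sample will lose nothing. Both predictions treat the transition as a switch. In fact it spans about ten degrees, and you are at its lower edge. Most of the protein remains recoverable, while the loss grows with time, probably because more early aggregates reach the bottom.

First, confirm where aggregation starts and ends by dynamic light scattering at your working concentration. Go up from 0°C in 2°C steps, reading the sizes only as trends.

Next, get rid of the urea, and resist adding it back. At 4 M it can push the transition out of reach of practical warming. Precipitate with the lowest ammonium sulfate concentration that works, trying 0.4 M, and resuspend in about 7.5 ml of cold water per gram of pellet.

Now comes the step that matters most. Spin aliquots at 4°C and 17,000 g for 2, 5, 10, 20 and 30 minutes, and take their temperatures afterward, since centrifuges can warm samples. Quantify your protein in each pellet and supernatant by gel densitometry, correcting for dilution and volume. Loss is the amount in the pellet divided by the total. Use the shortest time that clears the contaminants for your batch.

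Your supernatant will contain input × (1 − loss). For planning, that means about 320 mg after a quick spin, against 260 mg after half an hour. The evidence behind those estimates is narrow, so replace them with your own measurements.

Finally, leave the supernatant at room temperature for 30 minutes and spin for 20 minutes at 25°C. Redissolve the pellet cold, check purity on a gel, and read A260/A280 for nucleic acid.

Remember that this helps at the onset of aggregation. A quick spin is unlikely to rescue a fully aggregated protein.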